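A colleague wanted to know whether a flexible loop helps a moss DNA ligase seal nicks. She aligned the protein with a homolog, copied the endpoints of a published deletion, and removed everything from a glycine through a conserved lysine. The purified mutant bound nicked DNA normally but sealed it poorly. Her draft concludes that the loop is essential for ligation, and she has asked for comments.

Restore that lysine alone before drawing this conclusion. A conserved residue at a loop's edge may position the DNA, and losing it can cripple catalysis while binding looks normal. Also delete only the loop's disordered interior, and separately change the lysine to alanine in the intact ligase. Titrate every construct beside wild type over a thousandfold range, comparing the amounts needed for equal sealing. If the add-back and interior deletion work while the alanine mutant struggles, blame the lysine. If the interior deletion impairs a folded ligase, the loop's body probably contributes.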